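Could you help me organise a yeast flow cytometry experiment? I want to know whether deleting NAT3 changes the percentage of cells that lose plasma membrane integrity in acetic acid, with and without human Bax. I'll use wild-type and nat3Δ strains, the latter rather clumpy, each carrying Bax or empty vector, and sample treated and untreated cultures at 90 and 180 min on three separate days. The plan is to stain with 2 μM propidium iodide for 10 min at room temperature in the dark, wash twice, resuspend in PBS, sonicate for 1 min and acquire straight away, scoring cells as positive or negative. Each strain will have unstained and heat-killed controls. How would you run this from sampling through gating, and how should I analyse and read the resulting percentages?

Washing could remove propidium iodide, but permeable cells are usually tens of times brighter than intact ones. Brief washes and immediate acquisition are unlikely to erase that gap. Sonication could injure acid-stressed cells preferentially, but free dye has already gone, so newly damaged cells should remain negative.

Clumping would not cancel between strains, because one positive cell makes an aggregate positive. At 20% true positivity, pure doublets would read 36%, but 10% residual doublets would give only about 22%. Sonication and singlet gating should therefore suffice, with dispersal confirmed microscopically.

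The plan is sound. Match growth phase, Bax induction and medium pH, pellet equal cell numbers out of the acid, and stain as planned. Stagger samples to equalise handling, and sonicate cold at fixed, low power. Acquire about 20,000 singlets using pulse area versus height, keeping scatter gates wide enough for shrunken dead cells. Set each strain's threshold using its unstained and identically processed heat-killed controls, checking it against stained untreated cells.

Report treated and untreated percentages, then model logit-transformed proportions by strain, Bax, acid and time, blocking by day. The strain-by-acid interaction tests whether NAT3 deletion alters acid-induced permeabilisation, and its interaction with Bax tests Bax dependence. These percentages measure membrane failure, not total loss of viability.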